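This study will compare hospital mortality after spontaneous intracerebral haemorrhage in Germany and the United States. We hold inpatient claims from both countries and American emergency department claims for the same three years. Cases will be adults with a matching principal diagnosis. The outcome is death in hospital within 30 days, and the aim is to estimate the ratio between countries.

We will first document how each system bills patients who die before admission and tabulate deaths by day of stay. A rapidly fatal bleed may be an inpatient case in Germany and an outpatient visit in America, so inpatient rates alone could favour America even with identical care.

Wherever such deaths are omitted, the primary estimate will be (D + E)/(N + E). N denotes inpatient cases, D their deaths, and E emergency deaths without admission with intracerebral haemorrhage listed first. Emergency patients transferred or released alive will not be added.

A secondary estimate will use inpatient data alone and exclude, in both countries, everyone admitted and discharged on one date, whether dead or alive. All estimates will use the same transfer rules and age and sex standard, and will appear beside conventional D/N.

These corrections have support only in myocardial infarction. We will therefore check whether they yield similar ratios and whether adding E brings the day-zero death shares together. Residual differences will not be taken as proof of unequal care.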